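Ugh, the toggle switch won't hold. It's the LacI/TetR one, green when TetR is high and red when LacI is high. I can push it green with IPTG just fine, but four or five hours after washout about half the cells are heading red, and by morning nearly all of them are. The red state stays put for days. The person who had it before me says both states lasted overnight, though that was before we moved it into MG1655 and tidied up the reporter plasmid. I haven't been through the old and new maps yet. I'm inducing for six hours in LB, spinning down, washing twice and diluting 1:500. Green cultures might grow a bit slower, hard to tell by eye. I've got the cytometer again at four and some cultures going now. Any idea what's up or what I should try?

It sounds like the balance has tipped towards LacI. My first suspect is MG1655's own lacI, which TetR can't shut off, especially if the old host lacked it. Next is the reporter: extra tetO sites or higher copy number would soak up TetR, while lost lacO sites would free LacI. Slower green growth could add to it, but a barely visible difference won't give half red in five hours.

1. Now, wash some green culture, if you have one, and split it into 0, 10, 30 and 100 µM IPTG, plus your full dose. Track OD alongside a red culture.
2. At four, run those with unwashed green and red controls. Cells passing through intermediate colours suggest switching, whereas a distinct red population before washout suggests incomplete induction, so induce overnight. If low IPTG holds green, that supports excess LacI and gives you a stopgap. Read again tomorrow, since fluorescence lags.
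3. Meanwhile, compare the maps for operators, origin and degradation tags, and look up the old host's genotype.
4. This week, test both reporters in both hosts. If the failure follows the host, use MG1655 ΔlacI. If it follows the reporter, restore the old operators or origin.

If neither fixes it, sequence the toggle itself and, if it's intact, weaken the lacI RBS or strengthen the tetR one.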